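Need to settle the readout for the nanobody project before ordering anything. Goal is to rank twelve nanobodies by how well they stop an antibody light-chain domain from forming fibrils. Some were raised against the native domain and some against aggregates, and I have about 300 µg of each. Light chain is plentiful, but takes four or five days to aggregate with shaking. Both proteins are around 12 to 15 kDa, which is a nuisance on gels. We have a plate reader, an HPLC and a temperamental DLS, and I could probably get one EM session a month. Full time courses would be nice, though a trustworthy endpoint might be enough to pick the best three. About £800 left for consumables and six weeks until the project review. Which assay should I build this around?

I'd build it around the soluble light chain left at the endpoint, measured by reversed-phase HPLC after spinning out the aggregates. This should separate your similarly sized proteins, and it avoids the main weakness of ThT here, which is that nanobodies binding aggregates may alter fluorescence without preventing fibrils.

Use the first week to check that the peaks resolve on a wide-pore C4 or C8 column with a water and acetonitrile gradient containing 0.1% TFA, and to make a standard curve. Also try adding 1 to 5% sonicated seeds, which may shorten the assay considerably. Keep the main screen unseeded if it is reproducible, because seeding can hide effects on nucleation.

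Start with 100 µL reactions at about 20 µM light chain in your usual conditions, with nanobody at 1:1 and 1:5 nanobody to light chain, in triplicate. That uses about 100 µg of each. Include light chain alone, each nanobody alone in one well and, if available, an irrelevant nanobody. If your conditions are acidic or denaturing, check binding first, since it may not survive.

Run these in a well-sealed plate with 10 µM ThT, which gives you time courses from the same samples, and fill the outer wells with water. Stop soon after the controls plateau, since a late endpoint lets delayed reactions catch up. Spin at about 20,000 g for 30 minutes, confirm that the control's light chain has mostly pelleted, and rank by the percentage still soluble. If several protect completely, separate them at lower doses.

Spend weeks two and three screening, and four and five repeating the best candidates as a dose series. Book EM for the top three and the control, because soluble material could include oligomers. I'd skip the DLS.

The budget should cover plates, seals and solvents, plus probably one column. If the peaks won't resolve, rank by ThT half-time and confirm the winners by EM and a light-chain blot of the supernatants.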